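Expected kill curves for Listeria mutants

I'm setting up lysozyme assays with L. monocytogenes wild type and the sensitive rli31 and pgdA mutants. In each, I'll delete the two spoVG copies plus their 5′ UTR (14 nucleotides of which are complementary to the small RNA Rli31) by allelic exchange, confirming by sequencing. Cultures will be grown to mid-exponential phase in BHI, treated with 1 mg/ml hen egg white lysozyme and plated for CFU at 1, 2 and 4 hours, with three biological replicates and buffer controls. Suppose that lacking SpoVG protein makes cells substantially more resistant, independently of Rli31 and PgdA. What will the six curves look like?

Let's start with what else the deletion does. It removes a possible Rli31 binding site, so could the RNA element explain the resistance? Any effect on spoVG translation is irrelevant once both coding sequences are gone. The UTR would need a separate job, such as sequestering enough Rli31 to affect other targets. Fourteen complementary nucleotides do not establish that, and it could not operate in the strain lacking Rli31. Since we are supposing that protein loss confers resistance independently, this doesn't change our prediction.

Next we have the lysozyme. Besides cutting peptidoglycan, it is cationic and can clump cells, lowering CFU without killing them. That might shift counts severalfold, but it is unlikely to hide differences of several logs. Vortexing and prompt dilution will limit both clumping and continued exposure during plating.

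Then we have the dose. Wild-type Listeria already tolerates lysozyme very well, partly through peptidoglycan deacetylation, so 1 mg/ml leaves little killing for a resistance mutation to prevent. That limits what we see in one pair, while the sensitive backgrounds provide plenty of range.

We should therefore draw wild type and its spoVG deletion close together at the top, roughly flat, or rising if they remain in BHI. The rli31 and pgdA single mutants fall progressively, plausibly by several logs over four hours, with pgdA probably falling faster. Each double mutant sits well above its parent. The rli31 double may approach wild type, while the pgdA double is likelier to show partial rescue because its wall still lacks deacetylation. Untreated controls should show no killing.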